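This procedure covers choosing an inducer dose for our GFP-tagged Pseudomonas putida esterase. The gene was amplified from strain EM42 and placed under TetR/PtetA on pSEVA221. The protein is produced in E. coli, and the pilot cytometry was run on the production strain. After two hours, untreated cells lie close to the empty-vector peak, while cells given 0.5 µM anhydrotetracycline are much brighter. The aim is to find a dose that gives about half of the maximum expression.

A Tet cassette that behaves well in E. coli can be almost fully on without inducer when moved into P. putida. Results there vary among labs and designs, so any such transfer needs its own check. Here, only the esterase gene comes from P. putida. The host is E. coli and the pilot peaks already separate, so titrate as usual.

1. Split one exponentially growing culture into tubes, so that every dose starts with cells in the same state.
2. Add a twofold dilution series running down from 0.5 µM anhydrotetracycline, plus a zero dose. Keep the solvent constant, because it can affect growth.
3. Grow empty-vector cells alongside them to measure autofluorescence.
4. Read all tubes after two hours with the pilot settings, so that the medians are comparable.
5. Calculate (median at each dose − median at zero)/(median at full dose − median at zero), which gives the fraction of the full response.
6. Choose the dose nearest 0.5 on that scale, and confirm it with independent cultures, because intermediate responses can vary between days.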